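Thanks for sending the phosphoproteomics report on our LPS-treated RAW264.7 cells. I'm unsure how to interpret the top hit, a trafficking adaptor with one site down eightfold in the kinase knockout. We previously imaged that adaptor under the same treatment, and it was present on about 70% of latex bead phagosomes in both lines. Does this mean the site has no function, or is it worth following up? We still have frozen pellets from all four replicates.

It's worth following up. Your imaging shows that the adaptor can reach phagosomes without the kinase, but phosphorylation could control what it does there, such as binding a partner, sorting cargo or leaving on time. Scoring 70% positive in both lines could also conceal a large difference in the amount per phagosome, since that fraction can plateau well below 100%.

First I'd make sure the eightfold drop is solid:

- Check that the peptide was measured in all four wild-type replicates and whether the knockout values were imputed, which can distort the fold change. Look for a site localisation probability above 0.75.

- Blot part of each pellet for total adaptor, since less protein also means less phosphopeptide. Your phagosome counts can't exclude that, but unchanged peptides elsewhere in the adaptor would be reassuring.

- Keep the rest for targeted mass spectrometry of the phosphorylated and unmodified peptides, lysing with phosphatase inhibitors. A Phos-tag blot with a phosphatase-treated control is cheaper, though harder to read if there are several sites.

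Meanwhile, reanalyse your existing images for intensity per phagosome, which costs nothing. Select phagosomes by the bead so dim ones count too. If the phosphorylation drop holds, compare the lines after a synchronised bead pulse, at about 10, 30, 60 and 120 minutes, measuring adaptor intensity and an outcome that fits its role, such as LAMP1 acquisition, acidification or proteolysis. Bear in mind that if the pellets came from cells given LPS without beads, the site may matter elsewhere, for example in TLR4 trafficking or cytokine secretion.

If LPS induces the adaptor or its recruitment, a strong dose might supply enough adaptor or partners to mask the kinase's effect on loading, even with phosphorylation clearly different. That's only a possibility here. To check, titrate LPS in wild-type cells, then compare intensity between lines where loading is still rising, including the lowest dose giving reliable signal, alongside your usual dose.

The direct test is to remove the adaptor and restore either wild-type or a non-phosphorylatable mutant at near-endogenous levels. If the mutant reproduces a defect seen in the kinase knockout, you have good evidence that the site matters, although showing that it is a direct substrate needs a kinase assay. I'd make the mutant once you have a phenotype to measure, and move down the hit list if the lines behave alike in those assays, including at low LPS if loading depends on it.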